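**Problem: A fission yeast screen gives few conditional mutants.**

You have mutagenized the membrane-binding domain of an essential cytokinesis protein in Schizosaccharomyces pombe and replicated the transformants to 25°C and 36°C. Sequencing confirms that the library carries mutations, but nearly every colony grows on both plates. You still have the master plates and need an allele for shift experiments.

Replicate all the masters again, adding an intermediate temperature such as 33°C. Keep colonies that grow at 25°C and fail on either warm plate. Heat can change membrane lipids in ways that may compensate for weak binding, so a mutant can pass at the top of the range while failing below it. Retesting only your earlier picks would miss it. Confirm candidates beside wild type in verified incubators, and use each allele's worst temperature. Such reversal is known from a few budding yeast alleles, so let these plates show whether it applies here.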